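Staining with peanut lectin is meant to show whether cells make a sugar structure called Core 1. Deleting COSMC, the chaperone needed for its synthesis, ought to erase the signal. A faint stain can persist, probably because a related chaperone takes over a little of the work.

Calcium imaging is meant to report neuronal firing. Yet fly memory neurons almost silenced by an introduced sodium channel can give normal axonal signals, probably through slow depolarisations that also admit calcium. Each readout seems to have an overlooked second source.

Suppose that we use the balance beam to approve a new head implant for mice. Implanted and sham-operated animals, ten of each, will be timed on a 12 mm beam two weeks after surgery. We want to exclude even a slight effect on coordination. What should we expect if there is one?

A quick crossing likewise has two possible sources, and one can cover for the other. Crawling could replace walking, much as the spare chaperone or slow depolarisation sustains a signal. Times might therefore match, and a troublesome implant would pass. Mildly impaired mice sometimes crawl as fast as others walk, although this varies by lab and needs checking for implants.

1. Film three trials each at 12, 10, 8 and 6 mm. Only the intermediate or narrowest beams may discriminate.
2. Record every trial as walk, crawl (belly dragged or sides clasped) or fail.
3. Check crawled against walked times on the same beam.
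4. Compare walking success, failures, times and slips at each diameter, and report no detected impairment only if all are similar.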